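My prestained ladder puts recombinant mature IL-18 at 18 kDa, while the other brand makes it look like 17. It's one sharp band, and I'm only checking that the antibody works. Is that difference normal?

Yes, that's normal. Prestained markers carry dyes that alter their migration, so their stated sizes are approximate, and brands commonly disagree by a kilodalton or two in this range. Mature IL-18 is about 18 kDa, and one sharp band at 17 to 18 is just what you want. Your antibody recognises the recombinant protein, so pick one ladder, note which it is, and carry on.

If you move on to cell samples, keep a few nanograms of the recombinant protein in a neighbouring lane, since it's a better size reference than either ladder. Pro-IL-18 runs at about 24 kDa and usually dominates in lysates, while the mature form is mostly released into the medium and may need concentrating. A 15% gel and a 0.2 micron membrane will separate and retain both nicely.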